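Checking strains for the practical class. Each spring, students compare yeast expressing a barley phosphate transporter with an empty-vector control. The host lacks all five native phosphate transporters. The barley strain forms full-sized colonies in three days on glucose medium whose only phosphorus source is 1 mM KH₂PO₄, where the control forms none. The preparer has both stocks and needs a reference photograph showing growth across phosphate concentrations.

Use ordinary plates with inorganic phosphate (Pi) as the sole phosphorus source. Such plates can miss a transporter too weak to feed the cell unaided, and a construct that fails on them needs a parallel series containing 1 mM glycerol-3-phosphate (G3P). The barley strain already forms colonies on Pi alone, so that extra series is unnecessary here.

1. Make the base from phosphate-free yeast nitrogen base, ammonium sulfate, the appropriate dropout mix, 2% glucose and 1.5% agarose, at pH 5.8. Keep galactose out, because an inducible PHO84 rescue plasmid in the stock could make the negative control grow.
2. Pour plates at 0, 0.1, 1 and 10 mM KH₂PO₄. Even out the potassium with KCl so that students can attribute differences to phosphate.
3. Prepare the two class strains, a mutant carrying a known transporter, and wild type carrying empty vector. The last two help distinguish a bad plate from a bad stock.
4. Grow selective starter cultures to an OD₆₀₀ of 1. These still receive 1 mM G3P, because the empty-vector mutant needs phosphorus it can use.
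5. Wash the cells and hold them without phosphorus for four hours, which limits growth on leftover medium and internal stores.
6. Bring each suspension to an OD₆₀₀ of 0.5 and place 5 µL drops of tenfold dilutions on every plate. Equal inocula make the rows comparable.
7. Keep the plates at 28°C for up to six days, since growth may be slower at low Pi. Photograph all concentrations on the same day.
8. Accept the batch if the barley strain and positive controls clearly outgrow the empty-vector mutant. Substantial growth at zero Pi suggests carryover or phosphate contamination.

Label the photograph as complementation in yeast. It does not give uptake kinetics or establish what the protein does in barley.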